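SNAP labelling is meant to show how much new mitochondrial protein a T cell makes, by attaching dye to it. But cells continue digesting that protein during the customary warm rinse, so rapid disposal masquerades as feeble manufacture.

Fluorescent dextran is meant to show how fast cells drink. When a drug slows both swallowing and spitting out, fly cells eventually glow as brightly as untreated ones. Either way, the quantity on hand misreports the flow.

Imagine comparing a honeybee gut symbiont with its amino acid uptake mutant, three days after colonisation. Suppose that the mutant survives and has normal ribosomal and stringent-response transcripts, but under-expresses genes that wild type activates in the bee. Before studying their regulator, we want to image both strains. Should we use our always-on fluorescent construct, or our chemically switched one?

Both the transcripts and an always-on glow are reserves, which reveal little about present output unless turnover is known. Fluorescent protein made earlier lingers, much as dextran does in drugged cells. Dormant bacteria could therefore look healthy twice over, and their silence be mistaken for targeted regulation.

Choose the switch, provided that its inducer is unrelated to those genes. In macrophages, an uptake mutant can stop inducing genes generally despite normal ribosomal and stringent-response transcripts, and in bees that needs checking. Induce briefly, soon after colonisation and on day three, with vehicle controls, an independent counting stain and viable counts. If wild type answers both times and living mutants only the first, put the regulator study on hold.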